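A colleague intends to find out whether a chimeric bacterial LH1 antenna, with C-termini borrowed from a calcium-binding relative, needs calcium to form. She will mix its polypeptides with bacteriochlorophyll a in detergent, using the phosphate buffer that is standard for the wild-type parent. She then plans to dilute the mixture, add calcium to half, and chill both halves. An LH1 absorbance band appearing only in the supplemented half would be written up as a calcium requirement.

The buffer needs changing before this comparison can answer her question. Phosphate precipitates calcium, and at 50 mM and pH 7.5 it contributes an ionic strength of about 0.12 M. Half that can hide calcium-free assembly. Rhodobacter sphaeroides polypeptides with Thermochromatium tepidum C-termini assemble weakly without calcium near 0.02 M, yet near 0.06 M they can give detectable LH1 only when calcium is present. The likeliest culprit is ionic strength itself, with general fragility of the complex and charge interactions at its C-termini as competing possibilities for why it is so sensitive. She should allow for similar behaviour in her construct, and the parent's tolerance of a buffer cannot rule it out.

I recommend dissolving 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, with no added salt, as one suitable replacement. This gives 50 mM Tris at pH 8.5. She should calculate I = ½Σcz² from each ion's molar concentration c and charge z, including any chelator. The buffer alone comes to about 0.014 M.

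She can then combine matched α and β polypeptides with pigment and dilute octyl glucoside from 0.9% through 0.75% to 0.64%, following the B820 subunit by absorbance. The mixture should be divided into three. One portion stays as it is, one receives 5 mM CaCl₂ from a 1.0 M stock, and one receives 15 mM NaCl to match the calcium portion at 0.029 M. All three go to 4 °C before their spectra are read. To measure salt sensitivity, she should also run duplicates with and without 45 mM NaCl, each with and without calcium.

If LH1 forms without calcium at low salt, she should describe any gain with calcium as enhancement. If it does not, she should report only that calcium-free assembly was undetected at the stated ionic strength. I would approve the plan with these changes.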